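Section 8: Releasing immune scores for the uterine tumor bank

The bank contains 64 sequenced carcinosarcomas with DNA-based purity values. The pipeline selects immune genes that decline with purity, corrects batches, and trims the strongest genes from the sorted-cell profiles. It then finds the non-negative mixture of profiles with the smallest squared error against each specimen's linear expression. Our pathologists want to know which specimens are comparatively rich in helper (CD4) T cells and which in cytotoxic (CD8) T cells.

1. Compute Pearson's r between the two subset scores over all specimens. Above -0.3, proceed to release. Otherwise hold the table, because lookalike profiles may be trading their shared signal.
2. For a held table, identify the top signature gene in every specimen. Search the tumor data, since the earlier trim could not see genes that are extreme only there. A residual ten times larger carries a hundred times the penalty, so a handful can decide the split.
3. Take the union of those genes out of both complete matrices, tumor and reference. This keeps every specimen on one gene set.
4. Fit again, and cycle through steps 2 to 4 until r is greater than -0.3. Another dominant gene may lie beneath the first.
5. Verify that losses were small and subset markers remain, then release the new scores. Fall back on one T cell score only if markers are used up or r will not recover, because merging early sacrifices potentially recoverable detail.
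6. Attach the dropped genes and the first and last r, and request subset stains on several blocks. Passing this rule-of-thumb cutoff does not establish accuracy.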